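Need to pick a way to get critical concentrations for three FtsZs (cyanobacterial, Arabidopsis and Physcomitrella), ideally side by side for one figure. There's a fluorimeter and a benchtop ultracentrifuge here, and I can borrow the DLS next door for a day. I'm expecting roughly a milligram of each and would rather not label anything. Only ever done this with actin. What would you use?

I'd use 90° light scattering in the fluorimeter, though the moss protein will probably need its own buffer. Scattering needs no label, and the analysis is like that for actin: plot the steady-state signal against total protein and extrapolate the rising line to baseline. A milligram is roughly 25 nmol, while a six-point series in a 150 µl cuvette takes about 4 nmol, so you can afford triplicates.

1. Exchange the cyanobacterial and Arabidopsis proteins into 50 mM HEPES-KOH pH 7.5, 100 mM KCl and 5 mM magnesium chloride. Physcomitrella FtsZ1-2 and FtsZ2-1 tend to aggregate at neutral pH or higher salt, so use sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM magnesium chloride and 5% glycerol. Your construct may differ, so first check a little for solubility in each buffer. Spin at 100,000 × g for 20 minutes at 4 °C, then measure concentrations by BCA or Bradford, since bound nucleotide distorts A280.
2. Set excitation and emission to 350 nm, with narrow slits, at 25 °C. Try each protein at 10 µM first, because plant FtsZs can assemble slowly.
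3. Run 0.5, 1, 2, 4, 6 and 10 µM, recording a baseline before adding 1 mM GTP (5 mM for the moss protein). Include a GDP control at the highest concentration.
4. Plot the plateau increase, adjust the range to get at least four points above the break, and report the intercept with its confidence interval.

Unlike actin, FtsZ can exhaust its nucleotide during a run, so add phosphoenolpyruvate (1 mM) and pyruvate kinase (20 U/ml) if the plateau sags at pH 7.5. Compare intercepts in your figure, because bundling changes the slopes enormously. Label each with its buffer, since differences may reflect pH as well as species.

Sedimentation is the better choice if heavy bundling makes the traces erratic. Spin 50 to 100 µl at about 250,000 × g for 15 minutes at assay temperature and quantify the supernatant on a gel, where it should level off near the critical concentration. Short filaments pellet poorly, which inflates the estimate. If scattering is too weak, plot GTPase rate against concentration using malachite green, which also makes a cheap cross-check. I'd skip the DLS, as a few large particles dominate its signal.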